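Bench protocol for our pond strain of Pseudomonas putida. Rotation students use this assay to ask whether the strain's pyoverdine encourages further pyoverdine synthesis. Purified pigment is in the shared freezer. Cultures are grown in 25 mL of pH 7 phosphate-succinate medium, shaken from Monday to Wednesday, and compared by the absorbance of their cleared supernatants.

1. Pipette pyoverdine (0 to 10 µM) into iron-free medium first, so incoming iron binds before precipitating.
2. Supply 2 µM freshly prepared, filtered ferrous sulfate, then inoculate. This can keep controls repressed until Wednesday without chelators. Equimolar ferric chloride induces controls, making iron delivery by pyoverdine resemble inhibition.
3. Require good growth and negligible pigment in undosed flasks, because the evidence across strains is thin. Otherwise, adjust iron to the minimum that represses.
4. Report A400/0.019 (1 cm path) minus the dose, so that only newly made pigment, in µM, counts.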